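A food microbiologist who sees the PCR bands for Listeria serotype 1/2b will naturally assume that the isolate is 1/2b. Certain 4b and 1/2a strains give identical bands, however, having lost or acquired marker genes. They are misfiled until serology or genome comparison identifies them.

Likewise, the antigen O4 ordinarily identifies cells of the myelin-forming lineage. In rat fat stromal cells, the factor Sox10 induces it without completing their conversion, so O4 flatters incomplete reprogramming recipes. Both indicators lose their exclusivity beyond the material on which they were established.

**Worked case**

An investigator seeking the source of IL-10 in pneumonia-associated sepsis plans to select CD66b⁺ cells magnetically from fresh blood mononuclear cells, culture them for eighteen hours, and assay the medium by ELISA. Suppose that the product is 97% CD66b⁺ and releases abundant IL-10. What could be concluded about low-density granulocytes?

Here too, a lone indicator supplies the name in unfamiliar territory, and anything else bearing it inherits that name. The counterparts of the misfiled strains and unconverted cells are monocytic cells, whose IL-10 would be ascribed to granulocytes.

In sepsis, this selection can yield CD66b-low CD14⁺CD15⁻ monocytic cells together with CD66b-high granulocytes, although evidence on how many is sparse. Both fall within the 97%, so the result would show only that the CD66b-enriched fraction releases IL-10. The investigator should stain each preparation for CD14 and CD66b before and after selection, report both subsets, and assay sorted CD66b-high CD14⁻ cells before naming granulocytes as a source.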